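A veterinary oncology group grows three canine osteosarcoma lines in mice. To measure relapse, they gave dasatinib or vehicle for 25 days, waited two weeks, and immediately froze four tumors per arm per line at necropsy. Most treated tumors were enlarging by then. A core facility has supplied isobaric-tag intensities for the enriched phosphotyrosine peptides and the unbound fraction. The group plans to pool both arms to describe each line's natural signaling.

Weeks of dasatinib can leave a tumor's phosphorylation reduced for one to three weeks after dosing stops, even during regrowth. Pooling the arms would assume a recovery that plasma clearance cannot guarantee. The analysis should instead estimate what remains.

1. Write a site's intensity as I = L × B × R, apart from noise. L is channel loading, B is the line's baseline signal for that site, and R is the remaining treatment effect, equal to 1 for vehicle. A short half-life tempts us to set R to 1 everywhere, but it describes drug in blood. Retention in tissue, adaptation or altered cell composition could each keep R below 1, although none is an established cause.

2. Remove L. The unbound fraction reflects total peptide input, so divide each intensity by its channel's median in that fraction. The phosphopeptide median is unsuitable because it falls when many sites are suppressed, and dividing by it would cancel part of R.

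3. Remove B. Corrected vehicle intensities estimate the baseline, giving log2 R = log2(corrected treated intensity / mean corrected vehicle intensity). Calculate this within each line. A value of −1 means that half the signal remains.

4. Test treated against vehicle values across lines, apply Benjamini–Hochberg correction, and confirm the direction in each.

5. Examine the pattern. A drug footprint should lower Src family kinases, substrates such as protein kinase C delta, and other targets such as ephrin receptors together. Run kinase enrichment on the decreased phosphoproteins, and check whether size, protein abundance or immune content accounts for them. RNA sequencing cannot stand in for this, because R can fall without a shared transcript change.

The group should therefore describe natural signaling from vehicle tumors alone and use treated tumors to measure the footprint, which does not itself prove growth dependence. Evidence for persistence is limited to breast cancer xenografts, so their own ratios must establish it in osteosarcoma.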